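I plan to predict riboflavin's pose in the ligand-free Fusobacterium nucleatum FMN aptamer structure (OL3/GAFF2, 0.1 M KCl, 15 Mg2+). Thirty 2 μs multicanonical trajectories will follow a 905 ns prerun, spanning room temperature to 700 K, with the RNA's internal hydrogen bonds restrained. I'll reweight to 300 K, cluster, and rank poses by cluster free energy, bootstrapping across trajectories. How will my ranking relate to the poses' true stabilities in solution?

Reweighting recovers the 300 K populations of the simulated model, to the extent that they were sampled. Here that model is a restrained, ligand-free RNA, and the question is whether it treats buried and surface poses equally fairly.

The restraints keep the RNA folded at 700 K, but remain in the ensemble after temperature reweighting. The aptamer is largely preorganized without ligand, which helps. However, the flavin site is enclosed within the junction, where the ring stacks between A48 and A85, and entry and final fitting require local movement. Restraining junction contacts can impede both, while surface stacking sites remain freely available. A bias of roughly 1.4 kcal/mol changes a population ratio tenfold, and one hindered contact could supply that much.

Sampling compounds this. Sixty microseconds is substantial, but converged populations require repeated entry into and exit from the buried site. High temperatures favour unbound ligand, which can readily settle on the exterior during cooling. Broad surface clusters can therefore outweigh a rarely reached native pose. Bootstrapping will not reveal a bias shared by all thirty trajectories.

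Force-field errors in stacking and slowly equilibrating Mg2+ add uncertainty, plausibly on the same energy scale. Riboflavin lacks FMN's phosphate, so direct magnesium coordination is less of a concern, but it also lacks that anchor to distinguish the native pose from competitors.

The ranking should thus be treated as a candidate list that is unlikely to reproduce the solution stability order. A native-like pose may well be present but ranked below shallower poses that loosen once restraints are removed. Keep lower-ranked clusters, run several unrestrained simulations from each at 300 K and moderately elevated temperature, and compare retention of ligand contacts. Persistence is a kinetic filter, so quantitative stabilities need binding free-energy calculations on the survivors. Check the final choice against the known flavin-bound structures.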